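It is tempting to dismiss any protein found on control beads as background. But when an extract is divided between beads bearing normal and mutant DNA, some of the sought DNA-binding factor sticks to the mutant beads too, and may be struck off the list. Given enough surface, weak contacts capture molecules that were expected to stay dissolved.

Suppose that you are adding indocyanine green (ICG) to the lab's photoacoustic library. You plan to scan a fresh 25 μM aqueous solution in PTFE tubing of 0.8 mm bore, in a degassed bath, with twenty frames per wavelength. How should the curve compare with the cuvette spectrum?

The tube, like the control beads, is assumed to take up none of the molecule of interest, yet it offers about twelve times a standard cuvette's wall per volume. ICG, like the factor, sticks. It also appears to aggregate there, so the library would attribute a wall deposit's spectrum to free dye. Expect a ring in cross-section, a peak near 800 instead of 780 nm, and a shorter-wavelength band closer to it in height. Before filing a curve, do the following.

1. Scan absorbance-matched copper and nickel sulfate and a water blank alongside, in identical tubes.
2. Check whether the dye forms a ring while the sulfates form discs.
3. Segment whole tubes, subtract background and calibrate against copper.
4. Confirm that nickel matches its cuvette spectrum.
5. If ICG alone shows a ring and a shift, reject its curve as a free-dye reference.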